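A hasty observer, finding no CMG helicase on a worm embryo's mitotic chromosomes despite blocking its removal, would conclude that this DNA-unwinding enzyme never assembled. It may instead have assembled, failed to start and then been lost, possibly through instability. Imaging at the onset of replication distinguishes the two.

Someone sampling fish-tank water a week after low-dose antibiotics end might likewise declare its bacteria unaffected. The community can shift and then return to resembling controls, possibly because fresh water flushes out drugs and cells. Each observer mistakes what remains for what occurred.

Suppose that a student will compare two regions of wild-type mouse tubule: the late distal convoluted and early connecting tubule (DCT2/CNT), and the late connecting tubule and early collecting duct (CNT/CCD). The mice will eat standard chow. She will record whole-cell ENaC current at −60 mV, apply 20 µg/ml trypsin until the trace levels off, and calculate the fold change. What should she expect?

Waiting for a steady value assumes that a response lasts, and a passing one will be partly gone by then. Her level trace is the counterpart of the mitotic image and the post-treatment water. Trypsin-evoked current usually peaks within 3–5 minutes before declining, probably through channel degradation, so she will understate true activation.

The match is incomplete, however, because CNT/CCD current also increases without trypsin. The longer she waits on a weak responder, the more of this run-up she collects. She could thus report substantial activation in CNT/CCD that is mostly drift, and an earlier reading alone would not remove all of it.

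She should apply and wash out 4 µM amiloride in two-minute cycles throughout, and divide the amiloride-sensitive current at +3 minutes by that at −1 minute. In wild types she can expect no detectable rise in DCT2/CNT, and roughly 40% in CNT/CCD, which is hard to tell from drift. These expectations rest on limited evidence. To isolate trypsin's contribution, she must record mock-treated cells from each region on the same schedule and subtract their mean ratio from each corresponding treated ratio.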